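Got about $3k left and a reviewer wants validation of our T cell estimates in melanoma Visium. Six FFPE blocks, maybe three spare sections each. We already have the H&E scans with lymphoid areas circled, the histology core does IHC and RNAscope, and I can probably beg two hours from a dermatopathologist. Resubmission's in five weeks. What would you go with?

I'd do CD3 IHC on all six blocks. It measures T cells independently of RNA and should fit comfortably within your budget, though get the quote and slot now.

1. This week, submit the section closest to each Visium section, with tonsil and negative controls. Ask for a red chromogen, because melanin looks like brown DAB. Use a second section for CD8 if you make CD8 claims, and keep the third for repeats.
2. In weeks two and three, register the scans to your H&Es and count positive cells in QuPath. Use tiles about 500 microns across, since individual spots won't match between sections. Include tumour and T cell poor regions as well as the circled areas.
3. Spend the dermatopathologist's two hours checking cell calls and excluding necrosis and pigment artefacts, blind to your estimates.
4. In week four, plot the CD3 positive fraction against your estimated T cell fraction. Report Spearman correlations per block, with paired maps, leaving week five for writing.

If the spare sections were cut much deeper, compare larger matched regions. RNAscope is worth the extra cost only if the reviewer asked for transcript evidence or a particular T cell state. Your circled H&Es make useful supporting evidence, but can't distinguish T cells from B cells.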